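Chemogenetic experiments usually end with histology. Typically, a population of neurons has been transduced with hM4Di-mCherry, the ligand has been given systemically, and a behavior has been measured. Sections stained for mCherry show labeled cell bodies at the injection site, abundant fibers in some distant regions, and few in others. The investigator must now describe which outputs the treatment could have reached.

Use an unfused reporter for this description. A fused tag marks receptor accumulation and can miss axons despite antibody amplification, yet inhibiting their cell bodies can still reduce their output.

Match serotype, promoter, titer, volume, coordinates and expression time between constructs. Confirm similar cell-body populations, then stain and image corresponding target sections identically. Agreement supports preferential targeting, whereas any wider reporter territory is potentially affected. Evidence for the discrepancy is limited, so check each construct. With fusion staining alone, report receptor location and leave the extent of the projections open.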